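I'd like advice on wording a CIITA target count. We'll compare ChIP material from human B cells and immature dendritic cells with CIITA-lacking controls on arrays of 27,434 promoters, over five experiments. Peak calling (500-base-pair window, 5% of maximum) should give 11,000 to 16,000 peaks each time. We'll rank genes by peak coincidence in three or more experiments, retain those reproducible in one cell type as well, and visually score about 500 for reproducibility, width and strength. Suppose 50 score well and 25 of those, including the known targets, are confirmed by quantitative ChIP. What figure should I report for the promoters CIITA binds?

If your count proved wrong despite good controls, the likeliest culprit would be the filtering. Known targets are strong binders, so recovering them doesn't show that weak sites survive, and quantitative ChIP of selected candidates can't reveal what was discarded.

For that to overturn a small count, many real sites would have to lie below your cut. Yet the initial calling is very permissive, and a robust site has five chances to appear. If all 50 top candidates were tested and only half confirmed, the yield further down is probably poor. Some weak or cell-specific sites will be missed, but hundreds of strong ones are unlikely.

The opposite error would be to treat the raw peaks as targets. If they covered roughly half the promoters at random, about half of all promoters would score in three or more of five experiments, so those totals say little about binding.

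I would report 25, worded as: "We confirmed CIITA binding at 25 promoters, including the known targets, among 50 high-scoring candidates from a screen of 27,434." Add that this is a minimum for these cell types and arrayed regions, consistent with a few dozen strongly bound promoters.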